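The FLAG tag, I read, can stop the enzyme ProcM from closing a ring in a peptide, possibly because it is so densely charged. The more neutral HA tag lets the ring form. With FLAG alone, a sound enzyme looks dead.

Similarly, a probe designed to crosslink to one RNA catches many others when its capture tag is built in, probably because the tag or linker sticks to RNA. The true target gets buried. In both cases a handle added for convenience takes part in the chemistry.

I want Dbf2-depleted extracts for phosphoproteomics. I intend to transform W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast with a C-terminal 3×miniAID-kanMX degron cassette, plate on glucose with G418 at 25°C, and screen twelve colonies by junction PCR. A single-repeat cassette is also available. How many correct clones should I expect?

I too am counting on a handle to do nothing until called upon. Extra material can block contacts or make new ones, and my carrier is a temperature-sensitive kinase with its backup deleted. The degron, like FLAG, probably interferes with function, but here that function keeps the cell alive. I should expect no correct clones, and suspect mistargeting or suppressors in whatever grows.

Changing the handle helps in those other cases, but my smaller cassette won't: one repeat is lethal here, just as three are, with no induction at all. I'll first cross in CDC14-TAB6-1, a dominant allele that eases the downstream release of Cdc14, then add three repeats at 25°C. That strain grows, yet stops on galactose plus auxin. Since Cdc14 is a phosphatase, every control extract must come from cells with the same allele.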